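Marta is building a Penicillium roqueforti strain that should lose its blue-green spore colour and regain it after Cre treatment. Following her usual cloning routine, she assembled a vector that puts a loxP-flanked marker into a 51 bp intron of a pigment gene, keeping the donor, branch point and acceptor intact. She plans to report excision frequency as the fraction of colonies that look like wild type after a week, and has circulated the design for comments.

This design risks undercounting excision. Cre leaves a 34 bp loxP, which in such a small intron can substantially weaken the gene regardless of preserved splice signals. Successful excisants could look pale and be rejected. Marta should move the insertion to about 7 bp upstream of the start codon, deleting nothing and adding no start codon. The cassette can still abolish colour there, while its remnant may barely matter. Because evidence is thin and other labs' outcomes vary, she should compare PCR-confirmed excisants with wild type before fixing her scoring rule.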